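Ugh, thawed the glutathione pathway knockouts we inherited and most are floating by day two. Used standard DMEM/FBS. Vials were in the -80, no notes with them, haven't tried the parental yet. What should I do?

They most likely need a rescue supplement, since many glutathione pathway knockouts die in plain DMEM/FBS, often by ferroptosis. Don't thaw any more knockouts yet.

1. Feed the survivors today with 1 µM liproxstatin-1 or ferrostatin-1, plus 50 µM mercaptoethanol. The inhibitor covers GPX4 loss, and mercaptoethanol covers xCT loss. Without either inhibitor, try about 50 µM alpha-tocopherol. If they could be GCLC or GSS knockouts, also add 3 mM fresh, neutralised glutathione (the ethyl ester is less dependable). For possible GCLC knockouts, pair that with 100 µM mercaptoethanol, as they can die by apoptosis, which ferroptosis inhibitors won't stop. This varies between lines, so once you have spare cells, check which supplements they need.

2. Spin down the floaters at 200 g for five minutes and replate them in that medium in a small well. Keep everything crowded and feed every day or two.

3. Thaw a parental vial from the same box into standard medium. If it also dies, suspect freezer damage, as viability declines over months to years at -80°C. If it thrives, missing supplements are the likely cause.

4. Ask the previous owner, or check their papers, for the genotypes and recipe.

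5. Thaw the next knockout directly into supplemented medium, including the wash, and check trypan blue. Mostly dead cells at that point indicate a bad freeze, so plate densely with 20% FBS and allow a week or two, or request fresh stock.

Once they recover, test for mycoplasma, confirm the knockouts and bank them in liquid nitrogen.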